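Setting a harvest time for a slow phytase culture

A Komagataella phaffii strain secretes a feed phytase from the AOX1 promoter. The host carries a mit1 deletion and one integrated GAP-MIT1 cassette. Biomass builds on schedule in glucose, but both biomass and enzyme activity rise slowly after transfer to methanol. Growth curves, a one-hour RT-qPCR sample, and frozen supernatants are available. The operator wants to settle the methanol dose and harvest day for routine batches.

Likely cause: The host makes too little Mit1. The native gene is strongly induced by methanol, and one GAP cassette does not keep up. This weakens the AOX1 promoter and also DAS, whose product consumes formaldehyde. A schedule optimized now would be fitted to that defect, and extra methanol is unlikely to cure it.

Remedy: Correct the activator supply before setting the process.

1. Prepare hosts with one, two, and optionally three verified GAP-MIT1 copies, plus the deletion complemented under the native promoter. Hold phytase copy number constant.
2. Collect RNA before transfer and every hour for four hours. Quantify MIT1, AOX1, DAS, and FLD1 relative to ACT1, with the glucose-grown control as the common calibrator. Judge each host against the induced control. Do not rely on the existing one-hour sample, since a constitutive strain can start ahead and then lag.
3. Repeat the measurements after two to three hours in 0, 0.01, 0.1, and 1% methanol. Native AOX1 and DAS expression is highest near 0.1%.
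4. Record growth for several days, using a pilot to place the later samples for each host.
5. At those times, mix supernatant 1:1 with Nash reagent, hold for 30 minutes at 30°C, and read at 410 nm against 0.04–0.2 mM formaldehyde standards. Dilute high samples. A transient peak is normal, persistence points to imbalance, and no formaldehyde with no growth suggests little methanol oxidation.
6. Adopt the lowest dosage that equals the control in growth and clearance. Then determine methanol dose and harvest day from phytase activity in that host.

Cautions: Two copies can restore growth while leaving the concentration response abnormal. Use the native promoter if the process depends on tuning expression with methanol. Experience is limited to a few strains in batch culture, so confirm the dosage under your own conditions. Formaldehyde toxicity has not been proved to cause the slow growth.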